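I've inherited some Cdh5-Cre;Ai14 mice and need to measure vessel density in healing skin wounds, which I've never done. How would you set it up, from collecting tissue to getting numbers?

I'd measure CD31-stained area, because constitutive Cdh5-Cre also labels blood lineages, filling wounds with tdTomato-positive leukocytes. It can label sensory neurons too, so thin red strands without CD31 may be nerve fibers.

1. Make two 6 mm dorsal punch wounds, starting with 6 to 8 mice per group.
2. Harvest at day 7 with a 3 mm margin. Fix flat in 4% PFA overnight at 4°C.
3. Bisect through the center, sink in 30% sucrose, freeze in OCT and cut at 20 µm.
4. Stain overnight with goat anti-CD31 (about 1:200), then an Alexa 647 secondary and DAPI. Include unwounded skin and a no-primary control.
5. Tile three central sections per wound at 20x with fixed settings.
6. Working blinded in Fiji, outline granulation tissue, excluding scab and epidermis. Apply one threshold and report percent CD31-positive area, averaged per mouse.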